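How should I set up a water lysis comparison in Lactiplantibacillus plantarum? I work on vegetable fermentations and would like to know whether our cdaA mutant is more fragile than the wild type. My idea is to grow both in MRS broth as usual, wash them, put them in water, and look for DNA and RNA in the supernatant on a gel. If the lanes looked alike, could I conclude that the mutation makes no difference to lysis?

Not from MRS alone. Washed cells can still carry the effects of their growth medium. Partially defective, cefuroxime-sensitive cdaA mutants of Lactococcus lactis lyse less in water if they were grown with NaCl, whereas unsalted glucose-yeast extract broth (GY) reveals their weakness. That hasn't been established for your species, so make your first run a comparison of media.

Grow each strain in MRS and in GY, which takes 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 to the liter. Around OD600 0.5, spin down 1.5 mL. Wash with phosphate buffer (0.1 M K2HPO4, pH 6.5, 10 mM MgSO4), then with the same buffer diluted tenfold. Resuspend in 100 µL of pure water, spin within a minute, and put 20 µL of each supernatant on the same gel. Should every lane be blank, test the washes for leaked material and run some purposely broken cells.

If the strains differ after growth in MRS, stay with MRS. If they differ only after GY, move your assay to GY.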